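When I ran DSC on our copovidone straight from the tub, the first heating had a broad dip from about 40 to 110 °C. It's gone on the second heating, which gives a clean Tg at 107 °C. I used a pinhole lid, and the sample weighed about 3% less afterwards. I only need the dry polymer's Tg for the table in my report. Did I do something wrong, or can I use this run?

You did nothing wrong, and you can use the run. Report the second-heating value of 107 °C, which is right where dry copovidone should be.

The broad dip is absorbed water evaporating. Copovidone is hygroscopic, and about 3% moisture is ordinary for material straight from the tub. The first heating drove it out through the pinhole, which explains both the weight loss and the clean second scan. This is the standard way to measure a dry Tg, so there is no need to repeat it.

In the table, add a footnote such as "Determined by DSC on the second heating in a pan with a pinhole lid." Give the heating rate and say whether you took the onset or midpoint, since these can shift the value by a few degrees.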